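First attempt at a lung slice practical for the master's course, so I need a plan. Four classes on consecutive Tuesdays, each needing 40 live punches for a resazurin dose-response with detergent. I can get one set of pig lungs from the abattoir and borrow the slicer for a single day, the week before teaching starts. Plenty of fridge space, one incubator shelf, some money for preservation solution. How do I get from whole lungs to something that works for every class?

I'd cut everything that day and refrigerate it in TiProtec. Two weeks is reasonable, but four is a stretch, so freeze backups.

1. Collect unscalded, uncut lungs. Fill a lobe with 1.5 to 2% low-melt agarose at 38°C and chill until firm.
2. Cut 400 µm slices and make about 320 punches, 4 mm across.
3. Refrigerate four sealed batches of 55 in TiProtec with antibiotics and amphotericin. Leave its iron chelators out of the last two batches, since beyond two weeks they can weaken the resazurin signal in human slices. Pig may differ, so check spares stored each way. Slowly freeze the remainder in medium with 10% DMSO at minus 80°C.
4. Pilot fresh spares with 0.001 to 1% Triton X-100 for one hour, then resazurin for two.
5. Each Monday, wash one batch into DMEM/F-12, test three punches and incubate the rest overnight. If the signal is weak, extend the resazurin incubation or thaw backups.

Have each class normalise to its own untreated controls.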